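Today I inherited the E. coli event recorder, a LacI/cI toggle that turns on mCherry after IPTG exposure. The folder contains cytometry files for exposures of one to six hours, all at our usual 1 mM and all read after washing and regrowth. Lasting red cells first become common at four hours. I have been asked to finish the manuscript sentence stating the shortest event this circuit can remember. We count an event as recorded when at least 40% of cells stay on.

I could write "four hours," but every file shares one IPTG concentration. That dose is enough when IPTG stays in the flask. During a brief exposure, it may leave too much LacI active for the feedback to take over. Several times more could plausibly bring hours down to around half an hour.

It is tempting to blame the delay on repressor dilution, particularly if published times agree with ours. Agreement at the same dose would not establish that, since both could be limited by inducer. I need to vary dose and time together.

I will split an off culture among 1, 2.5, 5 and 10 mM IPTG and withdraw cells from each at 15, 30, 60 and 240 minutes. That makes sixteen conditions, plus an untreated sample. Failure at 2.5 mM will tell me little about 10 mM, so I will run them all, following optical density for signs of harm.

Each sample gets two washes and several doublings in IPTG-free medium. Carryover worries me more at high doses, so a construct without the feedback repressor goes through the same treatment. Unless it ends up off, I cannot distinguish memory from residual IPTG or old mCherry.

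I will draw the gate from untreated cells and count the fraction above it. A gate based on continuously induced cells could discard dim but switched ones.

Then I will pick the earliest time reaching 40% at each dose. If 10 mM is still improving matters and growth is normal, I will go higher until the benefit ends or toxicity appears, then fill in times near the boundary. Last, I will check persistence under our intended subculturing schedule.

The gain is uncertain until I measure it here. The final sentence will give duration, dose, fraction on and hours since washout. For now, the draft will specify 1 mM and note that higher doses may record much shorter events.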